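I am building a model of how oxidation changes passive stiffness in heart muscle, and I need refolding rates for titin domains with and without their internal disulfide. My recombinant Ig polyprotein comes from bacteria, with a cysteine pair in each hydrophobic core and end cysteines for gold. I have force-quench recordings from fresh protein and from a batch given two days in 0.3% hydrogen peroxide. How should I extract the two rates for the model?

Most people would fit one rate per batch, but both batches are probably mostly reduced, because peroxide alone barely oxidizes core cysteines. Steps near 26 nm at 100–170 pN would confirm this. Remake the oxidized sample overnight in 1 mM CuCl₂ and 0.3% peroxide, without reductants or chelators, warming to room temperature if needed. Recover the attachment thiols with 20 mM TCEP on ice for 30–60 minutes, which spares buried bonds, and gel filter. This recipe is not widely tested, so check mass and aggregation. Then fit the disulfide rate using only shortened unfolding steps.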